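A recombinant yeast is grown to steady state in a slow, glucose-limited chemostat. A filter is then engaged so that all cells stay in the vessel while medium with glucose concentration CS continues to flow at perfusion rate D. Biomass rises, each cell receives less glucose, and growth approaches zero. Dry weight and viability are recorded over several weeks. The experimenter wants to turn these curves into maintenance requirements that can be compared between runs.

With negligible production and death, supplied glucose covers growth and maintenance: D × CS = X(μ/YXS + mS), where X is viable biomass and YXS is maximum yield. As growth rate μ vanishes, maintenance mS approaches D × CS/X.

This measures how the cells adapted, which can depend on time spent in the chemostat, even after steady state. In Komagataella phaffii at 0.025 h⁻¹, an extra week can roughly double mS, halving the plateau, and reduce viability. Therefore, match durations, switching near seven volume changes under those conditions. Evidence is narrow, so test other durations in replicate.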